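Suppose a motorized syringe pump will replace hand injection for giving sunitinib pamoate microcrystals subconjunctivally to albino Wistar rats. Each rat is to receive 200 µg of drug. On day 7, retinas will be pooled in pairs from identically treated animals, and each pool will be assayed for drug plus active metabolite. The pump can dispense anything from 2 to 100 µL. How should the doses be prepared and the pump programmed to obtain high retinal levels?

Begin with what the assay reports. For retinas of masses m₁ and m₂ and concentrations C₁ and C₂, the pool reads (m₁C₁ + m₂C₂)/(m₁ + m₂). Anything that lowers both concentrations by some factor lowers the pool equally.

Now write each concentration as C = D × k, where D is the dose leaving the needle and k is the day-7 retinal level per unit dose. The pump controls D. It is tempting to treat k as constant, or to expect it to rise as fluid covers more sclera. For these crystals in albino rats, however, k is roughly twenty times smaller at 100 µL than at 5 µL. Accurate dispensing and pooling do not remove that dependence on volume, so aim for 5 µL.

Next, make the dose fit. With drug loading fraction L and solids concentration S, the volume is V = D/(L × S). Taking L = 0.50 and S = 80 µg/µL gives 200/40 = 5 µL. Taking L = 0.07 gives about 36 µL, so high loading is essential.

The crystals must also arrive intact. Suspend them in saline with 0.04% polysorbate 80 and 0.5% methylcellulose just before filling the syringe, as polysorbate can dissolve them or disturb their size distribution within a day. Fit a 27-gauge needle and verify the delivered dose, diluting only as much as any clogging or inconsistency demands. A posterior site is serviceable, though not demonstrably best.

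Is this sure to work? For raising one-week retinal levels of this formulation in albino rats, the advantage is established, and you should expect it provided the pump delivers the full dose. It holds whether large blebs lose drug by reflux or through vessels, which remains undecided. It carries no guarantee of better efficacy, tolerability or total exposure, and 5 µL may not be the exact optimum. Your endpoint is the one-week level, so program the pump for 5 µL.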